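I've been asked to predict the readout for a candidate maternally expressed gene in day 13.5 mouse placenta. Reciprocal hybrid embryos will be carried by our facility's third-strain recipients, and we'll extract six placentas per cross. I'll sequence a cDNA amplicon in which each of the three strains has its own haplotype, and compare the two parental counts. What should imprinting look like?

This is a whole-tissue extract, so I have to think about stowaways, which get counted as part of whatever carried them in. PCR on whole tsetse flies scores swallowed parasites as infections that way. In ordinary pregnancies, uterine cells hugging invasive trophoblast can mimic maternal expression even after correction, probably because bulk decidua represents them so poorly.

But that only works if their transcripts look like those of the embryo's maternal allele. Here the uterus and its blood belong to the recipient, and her reads match neither parental haplotype. However many of her cells come along, they won't enter my ratio.

So I can read the counts at face value. A biallelic gene should give each strain the same share in both crosses, while a maternally expressed one should favor the egg donor's allele each time. I'll dissect normally and apply the usual threshold, a significant, replicated difference of at least 0.4.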